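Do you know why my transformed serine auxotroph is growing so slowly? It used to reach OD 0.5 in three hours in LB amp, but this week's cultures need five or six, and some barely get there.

My best bet is that it's running short of serine, especially if you've changed LB batch. E. coli consumes serine early in LB, and an auxotroph can't replace it unless your plasmid complements the defect. These are the causes I'd consider, in order:

1. The medium is limiting or was made incorrectly. Make fresh LB and ampicillin (100 µg/mL), and try adding 1 to 2 mM L-serine.
2. The inoculum is old or has lost plasmid. Starters destroy their ampicillin, letting plasmid-free cells accumulate, which then die on dilution. Restreak from the freezer and use a fresh colony, preferably with carbenicillin.
3. Expression is burdening the cells. For a lac-type or arabinose promoter, add 0.2% glucose to reduce leakiness.
4. Temperature or aeration has changed. Check the shaker with a thermometer and fill flasks to no more than a fifth.

To separate these in one run, start your current culture and a freshly revived one at OD 0.05, each in current LB, current LB plus serine, and fresh LB. Rescue by serine or fresh LB points to the medium, while rescue by restreaking points to the inoculum. Include the untransformed strain without ampicillin to reveal plasmid burden.

If only the transformants stay slow, retransform with verified plasmid. If OD actually falls or you see stringy debris, suspect phage, discard the cultures and decontaminate before restarting.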